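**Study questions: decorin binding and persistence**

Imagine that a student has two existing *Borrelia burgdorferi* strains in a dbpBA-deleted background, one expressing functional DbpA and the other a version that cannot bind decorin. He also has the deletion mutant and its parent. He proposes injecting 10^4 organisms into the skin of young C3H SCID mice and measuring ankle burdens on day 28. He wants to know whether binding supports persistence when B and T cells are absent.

**1. Borrowing the dose from normal mice is standard, but it can mask a defect in SCID mice. How could that mislead him?**

He might see similar burdens and decide that binding is dispensable. In SCID mice the deletion mutant rivals its parent at around 10^4 but is outdone at around 10^3, an effect known only anecdotally. At 10^3, functional DbpA does improve colonization, while the non-binding form doesn't.

**2. What should he do first?**

He should give a few SCID mice per group the parent or deletion mutant at 10^4 and 10^3, then check day 28 burdens for reliable parent infection and an obvious mutant deficit.

**3. Why would more organisms hide the defect, and which dose should he choose?**

The cause is unsettled. Perhaps a weak colonizer catches up as burdens approach a ceiling, but adaptive immunity may also truly help clear it in normal mice. Either way, he should compare the DbpA versions at 10^4 if both pilot doses reveal the deficit, or at 10^3 if only that does. If neither does, he should test closer to the parent's infectious threshold.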